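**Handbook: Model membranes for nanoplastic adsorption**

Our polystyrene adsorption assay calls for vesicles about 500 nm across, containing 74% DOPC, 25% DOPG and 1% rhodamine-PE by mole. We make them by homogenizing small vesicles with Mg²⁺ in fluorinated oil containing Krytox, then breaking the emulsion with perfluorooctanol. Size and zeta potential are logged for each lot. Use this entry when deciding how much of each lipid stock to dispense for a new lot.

1. Make a pilot lot, because droplet processing retains DOPC and dye roughly a third as well as DOPG. Dispensing 25% DOPG could deliver 50%.
2. Measure input and product by LC-MS with internal standards. Each lipid's product/input ratio, divided by DOPG's, is its retention.
3. Divide each target fraction by its retention and rescale to 100% to offset the losses. Expect to dispense about 10% DOPG.
4. Try neighboring ratios too, because this correction is unvalidated and retention may vary with composition.
5. Confirm the finished composition by LC-MS, since zeta potential is only a proxy.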